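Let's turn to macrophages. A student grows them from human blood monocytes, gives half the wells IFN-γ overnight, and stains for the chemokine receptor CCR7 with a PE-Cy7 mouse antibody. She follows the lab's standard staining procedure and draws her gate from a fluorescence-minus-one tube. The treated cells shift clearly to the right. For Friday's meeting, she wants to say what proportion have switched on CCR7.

A quick answer would count every cell that holds the antibody as a cell that makes CCR7. But IFN-γ induces CD64, which grabs antibodies by their Fc ends, and macrophages can bind cyanine tandems too. Her control contains no CCR7 antibody, so it reveals neither effect. Even a routine Fc block may leave such binding intact.

What should she do? She should split the cells among no block, her usual block, human IgG, a commercial Fc blocker, IgG plus that blocker, and IgG plus monocyte blocker. Those combinations matter most. She starts with 2.5 µL of each blocker in 50 µL, titrates the IgG, waits 15 minutes at room temperature, and stains without washing.

She then chooses the condition that minimizes macrophage staining while sparing true positives, such as naive T cells. Signal that collapses was nonspecific. Signal that persists deserves an mRNA check in sorted cells.

This advice rests on limited evidence from CD303 staining in dendritic cell cultures, where CD64's role is only inferred, so her own tubes must decide.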